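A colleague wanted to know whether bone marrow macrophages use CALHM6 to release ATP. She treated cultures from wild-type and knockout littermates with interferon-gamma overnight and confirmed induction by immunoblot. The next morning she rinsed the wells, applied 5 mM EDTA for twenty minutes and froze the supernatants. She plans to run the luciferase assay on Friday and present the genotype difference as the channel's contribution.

These samples are unlikely to answer her question. Expect the genotypes to look alike under this treatment whether or not CALHM6 contributes during activation. Brief chelation opens CALHM1, but even strongly induced CALHM6 gives no detectable response, probably because most of it has yet to reach the plasma membrane.

She should repeat the experiment with resting cells at matched density, collecting ATP while they become activated. Ordinary DMEM is suitable, with its calcium left in. She should add poly(I:C) to 50 µg/ml, LPS to 100 ng/ml and ARL 67156 to 1 mM all at once, and harvest that same medium after three hours at 37°C. The inhibitor must be present throughout to restrain ATP hydrolysis, including in unstimulated wells of both genotypes.

The quantity to present is the wild-type rise over unstimulated cells minus the knockout rise. It will probably be nanomolar, so she needs matched standards, an LDH check and a spike-recovery control. Success would not prove that calcium is required, since the stimulus and duration will also have changed.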